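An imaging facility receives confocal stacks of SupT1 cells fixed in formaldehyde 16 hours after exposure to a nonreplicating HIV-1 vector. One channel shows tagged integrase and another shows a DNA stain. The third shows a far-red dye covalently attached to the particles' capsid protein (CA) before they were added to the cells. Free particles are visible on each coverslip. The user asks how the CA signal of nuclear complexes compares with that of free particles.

**1. How does the CA signal in these images arise?**

It comes from dye molecules that entered the cell already bonded to CA. Wherever labeled protein goes, its fluorescence follows. Provided that the detector is not saturated and the dye behaves similarly in each location, the brightness of a spot tracks the amount of labeled CA within it.

**2. Does the CPSF6 that coats nuclear capsids call for special preparation here?**

No. That coat matters when an antibody must reach CA after fixation. Immunostaining in SupT1 or primary CD4+ T cells then needs both PF74, to displace CPSF6, and methanol extraction, or hidden protein will be mistaken for lost protein. Here the label was attached beforehand, so there is no binding step to obstruct. The stacks can be analyzed as they are. PF74 would add nothing to detection and might open or relocate the capsids.

**3. How should the facility make and interpret the comparison?**

First, confirm that acquisition settings match and check for bleed-through between channels. Outline the nuclei from the DNA stain. Segment complexes in three dimensions using integrase, so that spots lacking dye are retained, and set apart those on the nuclear boundary. Measure the mean far-red intensity of each interior spot and subtract nearby background. Process the glass-bound particles in the same way, then divide each nuclear value by their average. Summarize the results by cell and by independent experiment.

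A low ratio can be read in the usual way, as less labeled CA. Only about half of a virion's CA builds the capsid, however, so a value near 0.5 need not indicate uncoating. A value above 1 can arise when several capsids lie too close together to resolve. Whether individual capsids are intact is a question for higher-resolution imaging.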